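**A reporter plasmid's Plac-lasR cassette can fail to replace chromosomal lasR in *Pseudomonas aeruginosa***

When you measure responses to added 3O-C12-HSL with pKRC12, which carries PlasB-gfp(ASV) and Plac-lasR, the host's own lasR looks dispensable. Yet in strain PUPa3, a ΔlasR host carrying this plasmid gives no detectable fluorescence even at high signal, while a ΔlasI host responds to 10 nM. In this setup, the reporter depends on chromosomal LasR. Weak lac promoter activity is a possible but unproven explanation, and a damaged cassette is another.

Results differ between labs, and Plac-lasR on the same backbone does complement some clinical lasR mutants, so check your own host and plasmid.

The reporter is also slow. Despite its degradation tag, GFP(ASV) has a half-life of about six hours in PUPa3. In microfluidic channels with LB at 30 °C, fluorescence rises for about five hours. After withdrawal of 1 µM signal, it holds for roughly five hours, versus only about one after 10 nM, then takes many more to fade. GFP stability may contribute, but its share relative to continued transcription and growth dilution isn't established.

1. **Check the receptor.** Follow fluorescence and OD for at least six hours in reporter-carrying ΔlasI and lasR-deleted hosts, with signal and with solvent alone. If only ΔlasI responds and you need the lasR deletion, confirm the cassette's sequence, then try a promoter validated in your host.

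2. **Find your dose range.** A midpoint near 20 nM and saturation near 100 nM are model estimates for this PUPa3 setup only. Sensitivity differs widely between setups for unknown reasons, so don't assume that 1 µM saturates. Run a log-spaced pilot from about 1 nM to at least 10 µM, confirm a plateau, then sample densely around the observed midpoint.

3. **Allow time for induction.** Imaging for at least six hours works in PUPa3. Cells start crossing a fixed ON threshold about two hours later at 10 nM than at 1 µM, so early scoring understates sensitivity. Report both intensity and fraction ON, as the fraction levels off sooner at 1 µM. Track growth too, since cell cycles are about twice as long at the higher dose.

4. **Measure the reset directly.** Don't predict it from the half-life. Wash low-dose and high-dose cells into signal-free growth medium, and space pulses by the measured return to baseline.

Use a ΔlasI host with chromosomal lasR intact unless you have shown that your plasmid complements a lasR deletion in your strain.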